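Living cells react to being prepared, and the reaction is easily taken for their ordinary character. Yeast carrying the adhesion protein Als5p, for example, are often washed before their stickiness is measured. One spin and a gentle resuspension make them stickier, probably because force gathers the protein into tightly binding patches.

Muscle precursor cells can be given DNA while detached and suspended with a delivery polymer. Many then stay rounded, and few fuse into fibres, possibly because detachment and concentrated polymer stress them. In both cases, a preliminary step helps to produce the behaviour recorded.

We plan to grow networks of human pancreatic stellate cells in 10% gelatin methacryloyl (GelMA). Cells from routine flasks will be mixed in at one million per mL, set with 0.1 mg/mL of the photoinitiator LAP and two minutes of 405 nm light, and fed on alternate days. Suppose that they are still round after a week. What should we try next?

These cells also undergo a treatment before observation begins, since the gel forms chemically around them. Stress at that stage tends to lower survival and later performance. Curing corresponds to the yeast's spin, and the missing networks to the missing muscle fibres. We could end up softening the gel or adding growth factors to rouse cells that are dying.

LAP with 405 nm light can kill pancreatic stellate cells at doses usually thought gentle, although they tolerate either alone. The radicals that set the gel are probably responsible. A spin can be omitted, but these radicals are needed, and antioxidants in the mixture can hinder setting. The protection therefore goes into the cells.

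First apply a live/dead stain to the round cells. Then incubate a fresh batch in medium with 5 mM N-acetylcysteine, from a neutralised stock, for two hours at 37 °C. Wash three times with PBS, detach, embed and cure promptly, alongside untreated controls. Expect normal setting, a partial gain in survival, and interconnected, star-shaped cells by day 7.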